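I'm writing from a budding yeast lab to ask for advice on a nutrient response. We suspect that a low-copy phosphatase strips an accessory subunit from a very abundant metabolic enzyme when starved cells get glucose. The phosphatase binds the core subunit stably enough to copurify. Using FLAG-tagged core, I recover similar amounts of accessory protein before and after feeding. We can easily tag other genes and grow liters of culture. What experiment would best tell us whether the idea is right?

Move the tag to the phosphatase, at its own locus, and measure the composition of the enzyme that copurifies. With core as bait, nearly everything you collect has no phosphatase attached. The overall loss equals the bound fraction times the proportion stripped, so stripping half of a pool comprising one enzyme in 200 costs only 0.25% of your signal.

1. Verify that the tagged phosphatase functions and retains core in your lysis buffer.
2. Harvest starved and fed cultures, allowing milligrams of protein each. Process an untagged strain to establish background.
3. Capture the phosphatase and blot inputs and eluates for all three proteins.
4. Compare accessory/core and core/phosphatase. A selective decrease in accessory/core indicates changed composition, whereas equal losses of both subunits indicate that less enzyme is bound.
5. Repeat with catalytically inactive phosphatase to test whether activity is required.

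Applying this beyond Akt signaling is an extrapolation, so confirm it in independent cultures. A lower ratio might also arise if feeding makes the phosphatase favor core that is already free.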